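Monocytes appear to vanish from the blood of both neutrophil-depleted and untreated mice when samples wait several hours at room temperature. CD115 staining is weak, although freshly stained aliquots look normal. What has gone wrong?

The monocytes are almost certainly still there, but have lost surface CD115. The receptor is shed and internalized as blood sits at room temperature, so the cells slip out of your gate. Normal fresh aliquots and the same loss in untreated mice both point to handling.

Collect into EDTA, put the tubes straight on ice, and stain at 4°C within an hour or so, before red cell lysis. If the cytometer is the holdup, stain promptly, then fix, wash and refrigerate. To confirm, compare one bleed stained fresh and after several hours warm or cold.

You may be able to rescue existing files by gating CD11b-positive, low side scatter, Ly6C-high cells. This misses Ly6C-low monocytes, and take care in depleted mice, where neutrophils with masked Ly6G can creep into the gate.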